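**Handout: Whose response is it?**

"The gene is needed in surface glia" is the tempting conclusion when silencing it with moody-GAL4 disrupts a young fly larva's brain. Yet this genetic targeting tool, despite its reputation, is active in deeper glia at that age too. The conclusion names fewer cells than the experiment touched.

"Macrophages are dividing" is equally tempting when cells bearing their marker, F4/80, proliferate in the brown fat of chilled mice. Dendritic cells bear it as well, and probably do most of the dividing. Both readings mistake a label's customary meaning for a full list of what it selects.

**Exercise**

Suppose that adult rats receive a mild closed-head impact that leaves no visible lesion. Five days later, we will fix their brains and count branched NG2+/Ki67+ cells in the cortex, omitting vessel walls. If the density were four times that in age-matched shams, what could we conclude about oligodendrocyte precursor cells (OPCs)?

**Solution**

One antigen is being trusted to define a lineage after an insult, when other responding cells may share it and enlarge the signal. NG2 occupies the place of the fly tool and F4/80, while the impact supplies the new condition. Microglia are the candidates to match the deeper glia and dendritic cells. Fourfold could therefore overstate the OPC response.

The grounds for suspicion come from irradiation. In young adult rats, dividing microglia increase about eightfold a week after 10 Gy, and can be both branched and NG2+ without an overt lesion. Their contribution after an impact has to be measured. For now, conclude only that proliferating NG2+ cells, which may include OPCs and microglia, have increased.

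To go further, stain both groups for Ki67, NG2 and Iba1, and inspect each nucleus in stacks with 0.5 µm spacing. Remove all Iba1+ cells from the OPC count, then recalculate the ratio from the nonvascular NG2+/Iba1− cells.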